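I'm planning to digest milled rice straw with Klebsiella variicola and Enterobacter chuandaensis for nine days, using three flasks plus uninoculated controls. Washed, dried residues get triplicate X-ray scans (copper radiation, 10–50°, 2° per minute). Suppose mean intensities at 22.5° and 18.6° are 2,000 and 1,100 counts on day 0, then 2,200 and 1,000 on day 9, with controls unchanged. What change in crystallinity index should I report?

The detail to notice is that the Segal index rests on just two intensity readings, so anything that adds counts near 22.5° goes straight into the result. An instrumental spike at about 22.6° could, in principle, pass for a stronger cellulose peak.

For that to explain your numbers, though, it would have to recur in the digested samples while sparing the controls, or be enormous in one scan. With three flasks scanned three times each, a single spike would need to add about 1,800 counts to raise the mean by 200. It would be obvious against the other traces, especially as the cellulose reflection in straw is a broad hump, roughly two to three degrees wide, whereas a spike is very narrow. Nor would it explain the fall at 18.6°. A stray event in one scan is therefore no reason to doubt this result.

The index is the intensity at 22.5° minus that at 18.6°, divided by the intensity at 22.5°. On day 0, that gives (2,000 − 1,100)/2,000, or 45.0%. On day 9, it gives (2,200 − 1,000)/2,200, or 54.5%.

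Report that the Segal crystallinity index rose from 45.0% to 54.5%, an increase of 9.5 percentage points (about 21% in relative terms), with no change in the uninoculated controls. For the uncertainty, calculate the index for each scan, average within each flask, and give the mean and standard deviation of the three flasks.

The unchanged controls show that soaking, washing and drying do not account for the rise. It is consistent with the bacteria preferentially removing amorphous material, such as hemicellulose and disordered cellulose, and leaving a residue richer in crystalline cellulose.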